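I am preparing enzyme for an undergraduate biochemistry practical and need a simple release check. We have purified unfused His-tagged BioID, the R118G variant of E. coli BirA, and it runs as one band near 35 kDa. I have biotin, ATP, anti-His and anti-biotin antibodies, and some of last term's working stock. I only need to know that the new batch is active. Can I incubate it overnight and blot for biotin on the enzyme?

You can. That check gives a false negative with unfused AirID, which shows no detectable labelling of itself even when it works and so needs an acceptor-tagged substrate or a known partner. You have BioID, which does biotinylate itself, so the band at its own size is a suitable readout.

1. Put equal amounts of the new batch and last term's stock into separate tubes of your usual reaction buffer, with magnesium, ATP and biotin.
2. Prepare another tube of the new batch without biotin or ATP, and freeze a starting sample in gel loading buffer. BioID can acquire some biotin while being expressed, so these show how much was already there.
3. Incubate for about sixteen hours at the temperature you normally use for the working stock. BioID is slow, and a one-hour reaction suited to TurboID could make a sound batch look weak.
4. Stop the reactions by heating in loading buffer. Run equal amounts on duplicate gels and transfer them.
5. Probe one membrane with anti-His to locate the enzyme and check loading. Probe the other with anti-biotin, blocking with BSA because milk contains biotin.
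6. Compare the biotin signals at the position of the His band.

Release the batch if its signal rises clearly above the starting sample and the unsupplemented tube, and is broadly similar to the old stock's. If the old stock labels and the new batch stays blank at equal loading, repeat once and then make a fresh preparation. If both are blank, check the ATP, biotin and detection reagents before blaming either protein.

A pass answers your question about activity, and you need no additional substrate. Should the students later attach a bait and ask whether it labels a particular partner, they will need free-enzyme and non-interacting protein controls for that separate question.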